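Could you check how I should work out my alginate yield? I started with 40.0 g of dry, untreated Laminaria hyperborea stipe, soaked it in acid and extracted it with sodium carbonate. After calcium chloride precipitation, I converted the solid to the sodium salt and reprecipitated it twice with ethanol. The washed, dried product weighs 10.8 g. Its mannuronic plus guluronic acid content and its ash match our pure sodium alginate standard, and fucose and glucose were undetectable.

You can calculate this directly from the weight. Weighing misleads when a calcium pellet of unknown composition is counted as alginate, particularly after very dilute acid or alkali, which releases fucoidan and leaves most alginate in the tissue. Your material went through carbonate extraction and reprecipitation, and its sugars and ash match the pure standard, so you already know what is on the balance.

The yield is 100 × 10.8 ÷ 40.0, or 27.0%. Report it as sodium alginate per dry weight of untreated stipe, and give the composition alongside it.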